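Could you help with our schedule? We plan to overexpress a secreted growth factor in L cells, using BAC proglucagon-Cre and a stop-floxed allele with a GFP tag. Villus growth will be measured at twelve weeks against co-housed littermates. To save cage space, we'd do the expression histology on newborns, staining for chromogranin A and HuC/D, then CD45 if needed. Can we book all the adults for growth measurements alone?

People usually query microbiota differences in gut growth experiments, but co-housed littermates take care of that.

My concern is that you would establish selectivity at one stage and rely on it at another. A genetic label can take in additional lineages wherever nobody has looked. Fly researchers meet this with the breathless airway reporter, which also marks other embryonic tissues, so their genes turn up in sorted "airway" profiles. For you, additional cells would be additional sources of growth factor, and you would overstate what secretion from L cells achieves.

Newborns will give false reassurance. This driver also recombines in hormone-negative mesenchymal cells within villi, undetected at birth, sparse around day 10 and clustered by day 18. They persist in adults and can apparently drive overgrowth after loss of a tumour suppressor. Whether they would matter with your factor needs testing.

Move the histology to twelve weeks, and include both overexpressing mice and Cre-positive reporter controls, in case the population expands. Your present stains would leave it unidentified, so switch to GLP-1, vimentin and α-smooth muscle actin. Book enough microscope time to score the lamina propria as a main compartment across many villi, including proximal duodenum. If it expresses your transgene, allow for a confirming cross with an epithelium-restricted driver.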